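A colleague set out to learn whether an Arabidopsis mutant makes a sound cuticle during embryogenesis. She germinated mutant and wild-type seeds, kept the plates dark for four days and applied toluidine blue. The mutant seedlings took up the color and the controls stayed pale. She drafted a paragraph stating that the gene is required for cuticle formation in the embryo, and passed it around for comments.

The work demonstrates a permeable seedling, but the paragraph makes a claim about a stage she has not examined. A mutant can behave like wild type inside the seed and leak once it has germinated, possibly because elongation stresses a weak cuticle. The claim needs direct staining of embryos.

Success depends chiefly on using embryos that are fully expanded yet still immature. Although the cuticle appears unbroken at heart stage, wild type only starts to resist dye at about mid torpedo and continues improving afterwards. Sampling too soon would obscure a real difference or make slow development resemble a defect. She should locate the right age in her own growth conditions by staining progressively older wild-type embryos.

She should then mark flowers on the day they open and gather same-aged siliques from mutant and wild type together, preferably adding an established embryo-leaky mutant. In each genotype, she must see that the embryos fill the seed and have not dried.

Working under a dissecting microscope, she should ease them out with fine forceps, discard any with visible injuries and put the remainder in small baskets to spare them further contact. The baskets spend one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 before five rinses in excess tap water.

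Photographs should include undyed embryos of every genotype. She should report both the share that stain and the spread of the color, with abnormal shapes listed separately. A handful will not do, because roughly half may look normal despite a real defect. Blue wild-type embryos would call for a check of timing and forceps damage.

If mutant embryos leak, her seedlings become useful support. Otherwise, she should write that the barrier appears to fail later. Neither microscopy of the cuticle nor cutin analysis would replace this test, and her conclusion should be limited to visual evidence from one hydrophilic dye.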